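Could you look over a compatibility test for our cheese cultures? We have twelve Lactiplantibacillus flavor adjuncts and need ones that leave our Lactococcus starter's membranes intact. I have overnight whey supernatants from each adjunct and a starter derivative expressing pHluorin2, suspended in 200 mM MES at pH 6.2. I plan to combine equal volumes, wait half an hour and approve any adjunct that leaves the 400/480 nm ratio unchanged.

First titrate each whey supernatant to pH 6.2 with NaOH. Sour, lactate-rich samples can flatten pHluorin2's spectrum even in that buffer, so you could approve a damaging adjunct or reject a harmless one.

Next, add 440 nm excitation to your readings at 520 nm emission. Accept a ratio, including an unchanged one, only if F440 < (F400 + F480)/2, which shows that the trough between the peaks remains. Check the pH of failing wells and rerun them.

This behavior is unconfirmed for your starter, so scan one control with and without neutralization.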